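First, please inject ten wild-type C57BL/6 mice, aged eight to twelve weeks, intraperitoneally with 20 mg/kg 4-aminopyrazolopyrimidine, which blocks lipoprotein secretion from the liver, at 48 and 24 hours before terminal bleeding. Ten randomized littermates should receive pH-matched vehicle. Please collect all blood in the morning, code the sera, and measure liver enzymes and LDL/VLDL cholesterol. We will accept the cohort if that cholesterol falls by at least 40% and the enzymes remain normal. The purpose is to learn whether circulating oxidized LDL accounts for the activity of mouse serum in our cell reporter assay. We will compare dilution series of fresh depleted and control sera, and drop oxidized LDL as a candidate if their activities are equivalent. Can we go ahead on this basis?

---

Blocking hepatic secretion should lower VLDL and the LDL made from it, so I expect the cholesterol to fall. The drug can also injure the liver and release material that affects a reporter, but requiring normal enzymes guards reasonably against that. Randomized littermates, matched vehicle and morning bleeding cover handling and daily variation, and using fresh sera limits oxidation during storage.

What troubles me is which particles disappear. The cholesterol assay counts the bulk pool, of which oxidized LDL is a small fraction. Its concentration depends on how quickly particles are oxidized, returned from tissues and cleared, and the drug does not directly remove it. If one particle in a hundred is oxidized in controls, and one in sixty after a 40% fall in particle number, the oxidized concentration is unchanged. That is plausible when the supply of new particles stops and the remaining population grows older. Hepatic lipoproteins also distribute vitamin E, so antioxidant protection could fall alongside cholesterol. A cohort could therefore pass both acceptance criteria while delivering just as much oxidized LDL to the cells.

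Even if oxidized LDL falls proportionally, 60% could remain. That shifts the dilution curve only about 1.7-fold, less than one twofold step. The dilution series protects against comparing two saturated responses, but a shift that small could still be called equivalent in variable sera. The risk is that you discard the right candidate without ever having meaningfully depleted it.

I would not go ahead with this decision rule. I cannot say whether oxidized LDL will actually stay high, but I am confident that cholesterol alone cannot establish its removal. Measure oxidized LDL per volume in the same coded sera, using an assay validated for mouse samples, and make a substantial fall the acceptance criterion. Then drop the candidate only if the confidence interval for relative serum potency excludes the shift that this measured fall predicts.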